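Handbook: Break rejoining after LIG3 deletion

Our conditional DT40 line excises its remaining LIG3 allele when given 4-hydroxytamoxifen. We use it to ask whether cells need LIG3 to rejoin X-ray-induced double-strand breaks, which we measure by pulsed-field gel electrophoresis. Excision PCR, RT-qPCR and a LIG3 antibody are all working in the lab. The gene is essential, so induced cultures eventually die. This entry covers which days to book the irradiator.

Choose the days by ligation activity in extracts. Activity collapses by days 2 to 3 and apoptosis starts around day 4, but the western band outlasts both. Waiting for a blank lane means irradiating dying cells.

1. Harvest induced and control cultures daily through day 5, plus day 3.5, and score apoptosis each time. The window is narrow enough to miss.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify and dialyze. Skip immunoprecipitation, because the following reaction mainly reports LIG3.
3. Incubate 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid for one hour at 25°C. Use 20 µl of 20 mM HEPES (pH 7.5), 80 mM KCl, 10 mM MgCl2, 1 mM ATP and 1 mM DTT. Other conditions may favor LIG4.
4. Deproteinize, run an agarose gel and calculate products/(products + linear substrate), counting circles, dimers and multimers. Compare with diluted control extract to estimate remaining activity.
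5. Check that 5 µg of depleted extract is as inactive as 0.5 µg. About 5 ng of purified LIG3 should restore joining, which argues against inhibitors or spoilage. Confirm the loss by nick ligation of labeled oligo(dT) on poly(dA).
6. Irradiate once activity has bottomed out and before apoptosis rises, usually on days 3 and 3.5, even with a visible band.

Rejoining may be normal, since LIG4 repairs most breaks in cells and LIG1 supports alternative end joining. Disable canonical joining to examine that alternative route. Confirm conclusions in null cells sustained by another mitochondrially targeted ligase, because traces of LIG3 could hide a defect and early apoptosis could mimic one.

The lingering band is unexplained and rests on one system and one antibody. Other labs report mixed results, so run this time course on your own stock before booking.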